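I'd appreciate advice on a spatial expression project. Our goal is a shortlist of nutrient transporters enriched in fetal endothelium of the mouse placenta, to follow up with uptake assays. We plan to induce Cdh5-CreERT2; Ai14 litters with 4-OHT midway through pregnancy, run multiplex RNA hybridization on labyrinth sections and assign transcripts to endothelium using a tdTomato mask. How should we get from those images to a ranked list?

Change the mask before ranking anything. At E12.5, following an E10.5 pulse, this line also labels sinusoidal giant cells and SynT-I, a trophoblast layer specialized for transport. A tdTomato mask would assign their transcripts to endothelium and could send your uptake assays after the wrong cell type.

Establish the pattern under your conditions on adjacent sections. Stain induced Cre-positive and Cre-negative placentas for tdTomato, Endomucin (goat at 1:200) and MCT1 (1:200). Reporter in MCT1-positive, Endomucin-negative cells, above the Cre-negative background, means trophoblast is labeled. MCT4 alone won't reveal it, since SynT-II is spared, but pairing it at 1:200 with MCT1 under confocal imaging separates the two layers.

On the hybridized sections, confirm that Endomucin staining survives your protocol, and use it to segment endothelium. Score tdTomato within that mask, and set aside RNA spots that cannot be assigned clearly between neighboring layers. Then rank transporters by transcript density in Endomucin-defined endothelium relative to the surrounding labyrinth, and take forward those enriched consistently across litters.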